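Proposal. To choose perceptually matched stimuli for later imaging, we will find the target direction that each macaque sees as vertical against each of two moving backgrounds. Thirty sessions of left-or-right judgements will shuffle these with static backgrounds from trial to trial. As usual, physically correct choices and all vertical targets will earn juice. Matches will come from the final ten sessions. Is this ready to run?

Review. Cumulative adaptation to one direction might be queried, but shuffling takes care of it. My concern is that this calibration doubles as training. Subjects repeatedly denied reward for a predictable misperception learn to answer around it.

Although vertical targets always pay, each background causes errors mainly on one side of vertical, so a countervailing criterion is profitable. Your last ten sessions will be the most affected. The matches will lie too near true vertical, and you would image stimuli that look different while believing that they look alike.

Please revise the reward rule before starting. After establishing unbiased static performance, estimate each moving background's perceptual shift online, in a joint fit with a shared decision bias and the static shift held at zero. Seed it with priors from other animals, and update it every trial. Score choices against the current shift alone. Check that the daily estimates show no trend toward zero before adopting them as your matches.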